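A block of fixed brain can swell to three times its volume when detergent clears its lipids. MRI contrast nearly vanishes, but dilution and iron loss probably contribute, so the lipids may be getting more credit than they deserve.

My other reading concerned a bacterial kinase. Changing its tail tyrosines to phenylalanine prevents their phosphorylation, yet can imitate the phosphorylated state, probably by breaking a contact between subunits. In each case, a supposedly clean subtraction disturbs something else that depended on the missing part.

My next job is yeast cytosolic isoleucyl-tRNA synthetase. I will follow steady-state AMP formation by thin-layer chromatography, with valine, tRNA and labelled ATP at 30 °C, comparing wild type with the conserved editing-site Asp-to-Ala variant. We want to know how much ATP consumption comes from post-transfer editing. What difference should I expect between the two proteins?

The alanine is my detergent or phenylalanine, editing is the target, and turnover is the thing I have assumed stays put. I expect less AMP, but assigning the entire drop to lost editing could inflate its share.

The analogies supply no size or mechanism. It is simply known that this substitution, far from the synthetic site, slows yeast steady-state aminoacylation about fourfold. That need not mean that transfer itself slows, since product release can limit turnover. I'll allow longer incubations and measure AMP and aminoacyl-tRNA formation in parallel mutant reactions. A rate ratio near one would mean no detectable pre-transfer editing. Otherwise, I'll take the remaining editing as k(AMP) − k(aa-tRNA), with both rates from the mutant.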